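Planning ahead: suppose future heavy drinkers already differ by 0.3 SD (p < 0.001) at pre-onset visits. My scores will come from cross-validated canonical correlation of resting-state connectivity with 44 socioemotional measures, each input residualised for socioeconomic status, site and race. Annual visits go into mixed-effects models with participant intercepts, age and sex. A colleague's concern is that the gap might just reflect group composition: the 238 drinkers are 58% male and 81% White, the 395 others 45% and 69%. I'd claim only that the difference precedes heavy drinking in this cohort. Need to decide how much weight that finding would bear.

Residualising each input removes its linear association with race, site and socioeconomic status. Canonical scores are weighted sums of those inputs, so they inherit the adjustment. Sex is in the mixed model, so the group coefficient compares drinkers with others of the same sex and age.

Could enough composition effect survive to give 0.3 SD? The groups differ by 13 percentage points in sex and 12 in race. Even if each characteristic shifted scores by a sizeable 0.5 SD, both in the unfavourable direction, they would contribute roughly 0.065 + 0.06, or about 0.13 SD, with no adjustment at all. After adjustment, only a small fraction of that should remain. Composition doesn't explain the gap.

The finding would bear the weight I intend to put on it. I'll report the adjusted pre-onset difference with its confidence interval and the demographic breakdown, and state that a modest average difference in socioemotional brain-behaviour scores precedes heavy drinking in this cohort.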